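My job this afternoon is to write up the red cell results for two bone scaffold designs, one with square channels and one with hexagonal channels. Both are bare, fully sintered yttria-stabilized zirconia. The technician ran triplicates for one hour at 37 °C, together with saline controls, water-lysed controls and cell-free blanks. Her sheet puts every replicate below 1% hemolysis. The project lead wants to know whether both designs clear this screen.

Is an hour enough here? I would want a 24-hour reading with its own controls if the scaffolds dissolved or traded ions with the buffer, because lysis can then build up late. These are bare sintered zirconia, which leaves the medium essentially unchanged, so the ordinary test answers the question. I will verify her arithmetic from the blank-corrected absorbances, using 100 × (sample − saline)/(water − saline). Provided the values remain under the conventional 2% limit, I will report both designs as non-hemolytic in the one-hour assay and pass them on.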